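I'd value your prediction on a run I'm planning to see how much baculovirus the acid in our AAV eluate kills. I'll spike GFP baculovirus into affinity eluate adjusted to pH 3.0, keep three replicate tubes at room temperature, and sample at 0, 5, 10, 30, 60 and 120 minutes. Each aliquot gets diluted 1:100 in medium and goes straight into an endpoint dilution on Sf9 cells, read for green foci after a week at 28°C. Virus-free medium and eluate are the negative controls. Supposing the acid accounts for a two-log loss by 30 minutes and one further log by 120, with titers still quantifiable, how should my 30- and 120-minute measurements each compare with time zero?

The measured fall will reflect acid alone only if the other steps cost little infectivity or cost the same at every time point.

Standing at room temperature is one candidate, since the virus-free controls cannot reveal spontaneous decay or adsorption to the tube. To distort a two- or three-log result appreciably, these would need to remove around half a log, or roughly 70% of the virus, within two hours. Budded baculovirus is far more stable than that, generally tolerating room temperature for days, and protein carried in with the stock limits adsorption. The likely contribution is roughly a tenth of a log or less, within titration error.

The eluate could also keep acting after sampling, either through its acidity or through effects of its buffer on Sf9 cells. A 1:100 dilution leaves a typical citrate or glycine buffer at about a millimolar or less, which insect medium readily absorbs while staying near its usual pH of 6.2. Acid exposure therefore ends on dilution, and the serial dilutions reduce carryover further. The eluate control would expose toxicity or green signal from the AAV preparation itself.

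The remaining concern is the baseline. A time-zero aliquot drawn from acid has already had some seconds of exposure, and any loss in that interval would shrink both measured reductions. Two logs over 30 minutes implies a negligible loss in seconds unless there is a very sharp initial drop. Prompt dilution, with the result compared against the titer expected from the spike, is enough to cover this.

The 30-minute titer should therefore be about 1% of time zero, a two-log reduction, and the 120-minute titer about 0.1%, a three-log reduction. The later sample should be about tenfold below the earlier one, with a few tenths of a log of assay scatter, and the loss can reasonably be attributed to the acid.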